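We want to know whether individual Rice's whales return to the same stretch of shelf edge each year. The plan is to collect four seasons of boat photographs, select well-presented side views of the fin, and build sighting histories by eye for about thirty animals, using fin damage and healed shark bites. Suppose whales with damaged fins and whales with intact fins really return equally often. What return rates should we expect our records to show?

Expect the records to risk understating returns, particularly for whales with intact fins. A recorded return requires a chain of events, with each probability conditional on the earlier steps:

Recorded return rate = P(returns) × P(photographed) × P(an identifying frame is retained) × P(matched).

For a damaged fin, selecting side views preserves the best evidence. For a non-distinctive fin, identity often rests on depressed cookiecutter scars, which can stand out in oblique frames. Whenever those are the season's only readable views, the selection turns a returning whale into an absence. The third term falls, and equal fidelity can look unequal. The size of the gap depends on how often this occurs in your photographs.

The procedure follows from the terms.

First, and most important, protect the third term. Retain frames with readable fin or body features from any direction or range, rejecting those too distant, soft or fragmentary to show detail. Store the best views of both flanks at several angles.

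Second, stop the grading from undoing this. Calculate Q = focus + contrast, scoring excellent, moderate or poor focus as 1, 4 or 9, and ideal, reasonable or poor contrast as 1, 3 or 9. For frames containing the fin, also calculate F = Q + angle + visibility. Perpendicular, slight and oblique angles score 1, 2 and 9, and complete and obstructed fins score 1 and 8. Either total is poor from 12 upward. An immaculate oblique frame has Q = 2 but F = 12. Neither total directly measures scar readability, so inspect the marks themselves.

Third, guard against false returns. Demand agreement between two examiners and one conspicuous feature, plus multiple body marks where the fin is non-distinctive. If the histories later feed an abundance estimate, remove low-quality images or correct for quality, since they can produce matching errors.

Build the histories from all readable frames, and then compare return rates.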